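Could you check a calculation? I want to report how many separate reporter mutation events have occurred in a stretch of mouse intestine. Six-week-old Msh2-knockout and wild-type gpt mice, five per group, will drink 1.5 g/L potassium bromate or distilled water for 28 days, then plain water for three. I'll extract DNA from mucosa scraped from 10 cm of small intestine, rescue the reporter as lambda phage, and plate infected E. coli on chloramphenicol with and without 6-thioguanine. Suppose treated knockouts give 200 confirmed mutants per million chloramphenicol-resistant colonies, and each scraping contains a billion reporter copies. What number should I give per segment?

You can report about 200,000 mutant reporter copies per segment, but these data do not give the number of separate mutation events. Multiplying 200 per million by a billion is correct, but it counts every descendant of a mutation.

That distinction is large in the intestine. The epithelium renews every three to five days, so lasting mutations reside in stem cells, and one mutant stem cell can supply hundreds of cells in a crypt and its neighbouring villi within your experiment. Msh2 knockouts also accumulate mutations during development, which can found much larger clones. The events represented could therefore be fewer than the mutant copies by orders of magnitude, with no fixed conversion factor.

Report the mutant frequency, 2 × 10⁻⁴, and compare it with water-treated knockouts using mice as replicates. Sequence the mutant colonies and count identical mutations once per mouse to obtain a minimum number of independent events in your sample. That will undercount recurrent changes at mononucleotide runs, and it cannot simply be scaled up to the whole segment.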